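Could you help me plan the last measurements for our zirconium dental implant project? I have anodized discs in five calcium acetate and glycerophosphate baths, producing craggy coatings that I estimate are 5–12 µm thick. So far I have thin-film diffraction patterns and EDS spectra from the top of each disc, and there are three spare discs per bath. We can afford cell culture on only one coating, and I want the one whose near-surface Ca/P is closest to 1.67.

Rank the baths using EDS line scans across polished cross-sections, and keep all five in contention until then. On rough anodized coatings, spectra from the top can give Ca/P values up to about 0.5 higher than sections do. That gap differs among coatings, so it can change your winner and cannot simply be subtracted.

Cut the spares perpendicular to the coating, embed them in conductive resin, grind, and polish with diamond followed by colloidal silica. Check that the outer edge is intact. At 12 kV, run at least three separate scans per bath from metal to resin, at about three points per micrometer. Take the outermost 2 µm, leaving out voids and resin, and shorten that window if it reaches the inner oxide. Divide mean calcium by mean phosphorus, both in atomic percent, for each scan. Inspect the peak fits too, because zirconium's L line overlaps phosphorus K.

The evidence for this approach is limited and comes from titanium, so check your ranking against diffraction. Report the original values as well, since wet polishing may dissolve calcium salts.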